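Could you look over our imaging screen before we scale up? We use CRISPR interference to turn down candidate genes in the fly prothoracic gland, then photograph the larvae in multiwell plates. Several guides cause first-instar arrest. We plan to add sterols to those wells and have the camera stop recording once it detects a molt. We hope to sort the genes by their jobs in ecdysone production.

Calling any molt a rescue is customary, but it will overassign genes to cholesterol supply. CRISPR interference leaves some expression, so added sterol may get most larvae to L2 despite widespread enzyme shortages.

Keep recording, and log size and furthest instar. Include vehicle, ecdysone and late intermediates. At day 5 and 25°C, divide each precursor's L3 gain over vehicle by ecdysone's gain, which must be substantial. Sort guides into normal development on cholesterol (transport), a sharp rise between compounds (last limiting step) and a steady rise (general reduction). Confirm gradients with gland transcripts, since dosing can mimic them.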